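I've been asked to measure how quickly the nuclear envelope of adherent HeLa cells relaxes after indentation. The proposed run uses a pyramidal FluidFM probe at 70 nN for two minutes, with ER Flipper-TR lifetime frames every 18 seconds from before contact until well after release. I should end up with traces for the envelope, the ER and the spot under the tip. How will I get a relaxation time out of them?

These traces arise because the dye's lifetime responds to lipid packing, which we read as membrane tension. Each point is the long component of a two-exponential reconvolution, with the short component fixed within that image.

Pressing raises the lifetime, so my instinct is to fit a decay from the moment of release. But with a pyramid at this force in HeLa, withdrawal takes all three regions above their indentation values. I would be fitting a fresh increase as relaxation. How long it lasts isn't established, so I have no standard number of frames to discard.

The probe is therefore my main decision. With a sharpened cylinder, lifetime stays level or slips slightly on withdrawal, and a 1 µm aperture with a 50° bevel works. It deforms the nucleus more and punctures at lower force, so I can't claim intact membranes at 70 nN.

I'll request cylinders, fix the hold and retraction speed, and compare each region's last loaded and first unloaded frames against its variation during the hold. Any relaxation time I report will come from the cylinder traces.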